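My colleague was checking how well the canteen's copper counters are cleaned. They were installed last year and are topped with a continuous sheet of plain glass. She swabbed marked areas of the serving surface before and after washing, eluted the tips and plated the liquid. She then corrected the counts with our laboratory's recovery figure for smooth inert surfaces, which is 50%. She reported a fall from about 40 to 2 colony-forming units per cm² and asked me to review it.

Her calculation stands. An inert-surface recovery figure becomes misleading when bacteria lie on exposed copper. There, contact plates can yield 100–1,000 times more colonies than swabs, probably because injured cells recover on gel but die during swabbing and elution. On these counters the bacteria lie on glass and never touch the metal, so that injury does not arise. Dividing the swab counts by 0.5 is the right correction, and no copper factor belongs in it. I approved her report of a roughly twentyfold reduction as written.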